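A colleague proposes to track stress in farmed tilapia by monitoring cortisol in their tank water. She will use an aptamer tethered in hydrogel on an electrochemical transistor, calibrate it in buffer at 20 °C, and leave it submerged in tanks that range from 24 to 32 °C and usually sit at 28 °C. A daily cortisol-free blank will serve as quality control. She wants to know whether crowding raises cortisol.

This plan could report calm fish from a sensor that has stopped responding. In buffer, a sensor of this type can lower its output with cortisol near 20 °C, show nothing in the upper twenties, and raise its output in the mid-thirties. Its cortisol-free output barely changes, so the daily blank would pass throughout. The pattern differs between aptamers and need not be the same in tank water.

She should therefore test one device in cortisol-free tank water at 20, 24, 28 and 32 °C. At each temperature she needs three readings apiece of a blank, a mid-range spike and a nearly saturating spike, with matching readings from a nonbinding strand to subtract. The large spike alone could miss a change in affinity.

If the corrected responses match in sign and size at both doses, one curve made in tank water will do. If they differ, the aptamer may well still serve. Her next move in that case is to route tank water through a cell held at a temperature that gives a clear response, up or down, and calibrate in that cell before comparing stocking densities.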